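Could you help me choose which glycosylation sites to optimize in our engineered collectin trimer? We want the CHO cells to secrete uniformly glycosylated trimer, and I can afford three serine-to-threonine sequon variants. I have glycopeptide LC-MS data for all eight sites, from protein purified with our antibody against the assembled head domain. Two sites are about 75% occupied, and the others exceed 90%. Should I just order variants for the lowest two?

Hold the order until you have ranked the sites in tag-purified trimer. Your antibody selects for a conformation, and the molecules it captures can show occupancies around 20 percentage points or more above the whole population, even far from the head. One of your apparently full sites could be the emptiest.

1. Make at least two independent productions of His-tagged protein, and divide each between the antibody and nickel resin.
2. Separate the nickel eluate by size exclusion to remove monomers and dimers. Check the trimer on a native gel, which confirms size but not folding.
3. Run both preparations identically, calculating each site's occupancy as glycosylated signal divided by glycosylated plus unglycosylated signal.
4. For each site, see whether the gap between routes exceeds the spread between productions.
5. Choose variants from the tag-purified ranking, and evaluate them by that route too.

Please don't simply subtract 20 points. That rough size rests on little evidence, and your own split harvests will show which sites shift, if any, and in which direction.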